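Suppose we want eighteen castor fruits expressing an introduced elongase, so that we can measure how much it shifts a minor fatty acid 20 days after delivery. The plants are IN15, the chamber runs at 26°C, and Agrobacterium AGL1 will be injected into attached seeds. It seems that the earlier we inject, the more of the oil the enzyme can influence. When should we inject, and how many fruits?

A fruit yields a useful measurement only if it survives and expresses the gene. With N fruits injected, a surviving fraction s, and a fraction e of survivors expressing, the expected yield is N × s × e. Therefore N = 18 ÷ (s × e).

Age strongly affects s. After injection at 20–30 days from pollination, nearly all seeds abort within 20 days, so s approaches zero and N becomes impractical. At 40 days, s is a half or slightly less. At 50 days it is between a half and two thirds, but oil synthesis is slowing, which makes 40 the better bet.

We now assume s = 0.4 and e = 0.6 for planning. These give N = 75.

The gene's effect at any harvest is the fatty acid level in expressing seeds minus that in empty-vector seeds of identical age and treatment. This difference need not be constant. For LfKCS under the glycinin promoter, it can be large at five days and gone at 20, so one harvest cannot safely stand for another.

We therefore inject 75 fruits per construct at about 40 days, add more for earlier sampling, and harvest with controls after 5, 10 and 20 days.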